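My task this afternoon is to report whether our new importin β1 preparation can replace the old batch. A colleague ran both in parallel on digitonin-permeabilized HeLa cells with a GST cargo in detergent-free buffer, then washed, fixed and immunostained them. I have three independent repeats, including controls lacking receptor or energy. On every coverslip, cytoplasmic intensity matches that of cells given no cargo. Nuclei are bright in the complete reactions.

I will compare the batches directly from these images, measuring at least 30 cells per condition with identical processing. Cargo sometimes sticks to cytoplasmic remnants and makes import look weak, which is when 0.01% Triton X-100 in the mix is useful. Here the cytoplasm is no brighter with cargo than without it, so there is nothing for a blocker to suppress. The buffer can stay as it is. I will confirm dependence on receptor and energy, summarize each repeat, and approve the new batch if its activity falls within our usual tolerance.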